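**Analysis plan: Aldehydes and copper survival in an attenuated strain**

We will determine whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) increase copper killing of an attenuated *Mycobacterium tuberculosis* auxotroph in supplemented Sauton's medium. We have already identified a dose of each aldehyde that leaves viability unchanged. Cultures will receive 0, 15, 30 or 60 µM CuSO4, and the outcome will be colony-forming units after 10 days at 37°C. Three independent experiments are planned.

**Schedules.** Each aldehyde will be added 24 hours before copper in one arm and together with copper in another. Pretreating with both would risk missing a sensitizer, because timing can reverse the effect. We expect pHBA to sensitize after pretreatment and methylglyoxal to sensitize on simultaneous addition. The opposite schedules may leave more survivors than copper alone. That protection is unquantified, and these expectations come from one virulent background, so we will allow for either direction.

**Counts.** Each arm will have untreated, copper-only and aldehyde-only controls matched for time in medium. We will plate from undiluted through 10⁻⁶ and treat counts below detection as bounds.

**Estimate.** For every aldehyde, schedule and copper dose, we will compute:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

**Interpretation.** Consistently negative values will indicate sensitization, and consistently positive values protection, provided that aldehyde alone leaves counts unchanged and copper alone leaves countable survivors. Schedules will never be pooled, since opposite effects could cancel. We will call a compound nonsensitizing only if neither schedule sensitizes.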